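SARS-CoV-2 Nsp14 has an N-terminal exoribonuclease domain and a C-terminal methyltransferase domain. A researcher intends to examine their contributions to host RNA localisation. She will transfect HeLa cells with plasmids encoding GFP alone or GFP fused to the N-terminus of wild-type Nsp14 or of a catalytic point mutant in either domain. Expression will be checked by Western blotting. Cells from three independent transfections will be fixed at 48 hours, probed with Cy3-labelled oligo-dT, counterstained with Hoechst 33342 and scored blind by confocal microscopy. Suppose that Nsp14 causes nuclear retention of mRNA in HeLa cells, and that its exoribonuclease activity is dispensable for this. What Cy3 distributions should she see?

The Cy3 signal follows polyadenylated RNA, which is made in the nucleus, exported and eventually degraded in the cytoplasm. If export slows, new transcripts accumulate in the nucleus while the existing cytoplasmic pool decays. Forty-eight hours is long compared with most mRNA lifetimes, so the redistribution should be well developed. Fixation preserves both pools, and oligo-dT detects them without reporting the abundant ribosomal RNA.

One concern is that RNA could be destroyed instead of retained, since cytoplasmic loss alone raises the nuclear-to-cytoplasmic ratio. To conceal the supposed retention, however, degradation would have to remove the nuclear RNA or its tails about as quickly as they accumulated. Nothing here suggests that, and nuclear brightness compared with neighbouring untransfected cells would distinguish accumulation from simple depletion.

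The GFP tag could also alter Nsp14, particularly because the N-terminal region binds Nsp10, which stimulates the exoribonuclease. Yet that activity is dispensable by assumption, and the methyltransferase lies at the other end of the protein. The tag would have to disrupt folding or the relevant activity almost completely to erase the phenotype, which is unlikely. All variants share the tag, GFP alone controls for its own effects, and its fluorescence identifies the cells to score.

Cells expressing GFP alone, like untransfected cells, should show widespread cytoplasmic Cy3 together with nuclear speckles. Cells expressing wild-type Nsp14 should show stronger Cy3 within the Hoechst-defined nucleus, largely sparing nucleoli, and weaker cytoplasmic staining. The exoribonuclease mutant should look like the wild type at comparable expression. The methyltransferase mutant most likely resembles the GFP control, since that is the remaining catalytic activity, but the suppositions do not guarantee this. A normal distribution with a well-expressed mutant would implicate methyltransferase activity, whereas continued retention would suggest that neither activity is individually required.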